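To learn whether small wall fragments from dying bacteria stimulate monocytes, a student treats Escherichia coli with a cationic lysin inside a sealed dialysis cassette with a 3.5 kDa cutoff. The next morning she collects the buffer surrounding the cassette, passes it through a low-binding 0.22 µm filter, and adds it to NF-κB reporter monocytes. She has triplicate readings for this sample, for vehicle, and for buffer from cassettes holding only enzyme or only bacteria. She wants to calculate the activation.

The calculation follows from the route a molecule takes to the well. Lysis produces a mixture of small solutes and large debris, and a cationic enzyme may bind some of it into aggregates. When such a mixture goes straight through a sterilizing filter, activity can stay behind, and one must test unfiltered material that has been shown by plating to be sterile.

Here, however, everything collected has already diffused through a dialysis membrane whose pores are a few nanometres wide at most. The filter's pores are rated at 220 nanometres. Any aggregate large enough to be caught remained in the cassette, together with the lysin. Filtering this sample is appropriate, and the readings can be used as they stand.

Each reading consists of the cells' resting output plus whatever the diffusible material induces. Vehicle wells supply the resting output, so fold activation equals the mean sample signal divided by the mean vehicle signal. She should calculate the same ratio for both control cassettes, confirm that the monocytes stayed viable, and attribute activation beyond those controls to small material released by treatment.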